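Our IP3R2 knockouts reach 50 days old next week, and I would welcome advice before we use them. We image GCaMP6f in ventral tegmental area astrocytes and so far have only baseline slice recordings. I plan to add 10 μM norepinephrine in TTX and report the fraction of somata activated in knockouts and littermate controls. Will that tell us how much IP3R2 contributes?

Run the littermates first and make sure they respond. Your dose can activate almost all wild-type somata, but findings vary between labs without explanation. If nothing happens, try hippocampal astrocytes as a positive control.

The fraction alone could miss the effect, because most knockout somata may still produce a sustained rise, about a third the height of wild-type oscillations. Calculate (F − F0)/F0 against a fixed pre-drug baseline, then compare maxima, areas and trace shapes. Evidence for this knockout pattern is limited, so see whether your slices reproduce it.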